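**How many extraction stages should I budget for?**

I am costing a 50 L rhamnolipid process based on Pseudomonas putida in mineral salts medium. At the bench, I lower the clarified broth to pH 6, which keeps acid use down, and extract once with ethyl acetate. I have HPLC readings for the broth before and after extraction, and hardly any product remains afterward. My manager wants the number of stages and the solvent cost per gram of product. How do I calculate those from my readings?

The natural first move is to assume that whatever left the broth entered the solvent, and to conclude that one stage recovers everything. That could make your cost per gram look around half of what it really is. At pH 6, an interphase can form between the liquids and persist through centrifugation. It is probably proteinaceous and seems to hold much of the product. Extra stages on the depleted broth cannot retrieve that material.

Fix the pH first, then base the costing on what the solvent contains.

1. Set aside a sample of clarified broth, and measure out a known volume for extraction.
2. Take that portion to pH 3.0 with HCl. Stronger acidification can bring the interphase back, so correct an overshoot with NaOH before continuing.
3. Use 10 mL of ethyl acetate per 50 mL of broth, shaking at room temperature for 30 minutes at roughly 250 rpm.
4. Spin, look at the boundary, and read the volume of each liquid. The solvent layer will be smaller than what you added because some dissolves.
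5. Draw off the clear solvent and retain any interphase. Washing that layer with fresh solvent is plausible but untested, so don't budget on it.
6. Run HPLC on the original broth, spent broth and solvent. Concentration times volume gives the masses S, A and O, respectively.
7. Compare removal, (S − A)/S, with recovery, O/S. The gap estimates the trapped fraction.

Your solvent cost per gram, before recycling, is the cost of the solvent used divided by O in grams. Consider a second stage only if A is appreciable.

Support for pH 3 is narrow, so confirm it with triplicates at pH 2, 3, 4 and 5, choosing the best recovery and sharpest boundary. Recheck at larger scale and after any medium change, since peptide-rich feeds can produce interphases despite pH adjustment.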